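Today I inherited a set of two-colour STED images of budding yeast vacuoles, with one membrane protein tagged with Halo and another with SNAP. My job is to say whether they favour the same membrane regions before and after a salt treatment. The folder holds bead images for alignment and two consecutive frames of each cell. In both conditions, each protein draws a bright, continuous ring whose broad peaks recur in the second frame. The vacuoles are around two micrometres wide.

I will trace each vacuole and calculate Pearson's r directly from the two STED intensity profiles, once the beads confirm registration. There is no reason to rebuild these strains.

Dual STED misleads when one protein is so scarce or poorly labelled that it appears as scattered dots. Its profile then records chance detection and pulls r towards zero. In that case I would keep Halo and STED for the membrane marker and measure the partner as a confocal GFP fusion.

Here both proteins give bright, continuous rings in both conditions. The recurring peaks tell me photon noise is small. Repetition alone would not exclude incomplete labelling, but the unbroken outlines show that labelling is dense. Moving one channel to confocal would simply throw away resolution.

I will compare the coefficients with those from circularly shifted profiles and report their distribution alongside intensity for each condition. I will also match vacuole sizes and examine contacts between vacuoles separately, since two unresolved membranes can brighten both channels together.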